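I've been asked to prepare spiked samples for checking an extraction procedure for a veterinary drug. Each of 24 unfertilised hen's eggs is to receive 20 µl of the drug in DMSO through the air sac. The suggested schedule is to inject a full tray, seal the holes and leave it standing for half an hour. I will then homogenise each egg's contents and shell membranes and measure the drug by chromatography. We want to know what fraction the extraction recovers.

A tray of eggs standing around with DMSO in their air sacs makes me pause. With early chick embryos, people find that even a short spell blunt end up after that injection costs lives. If I were scoring development, I would seal each egg and put it on its side before reaching for another.

But these eggs are unfertilised. There is no embryo to lose, and my result is an amount of drug. Whatever causes those deaths, it has nothing to act on here.

So what does this job need? I must deliver an accurate volume, stop it leaking out and transfer the membranes along with the contents, since some drug may remain on them. Keeping the hole at the top helps hold the spike in. I'll add a few unspiked eggs to reveal background signal, then calculate percentage recovery as the amount found, minus the blank, divided by the amount added and multiplied by 100.

The schedule suits the purpose. I'll inject the whole tray, seal it and let it stand for the half hour.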